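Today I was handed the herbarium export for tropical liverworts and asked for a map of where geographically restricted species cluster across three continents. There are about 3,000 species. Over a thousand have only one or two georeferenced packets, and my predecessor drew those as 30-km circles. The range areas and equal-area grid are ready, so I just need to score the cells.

Those circles probably understate the ranges, so summing 1/area would highlight wherever bryologists stopped. A floor near circle size is too weak, since the real ranges could be far larger. I'll keep every species and sum 1/(area + c), starting at 60,000 km², roughly twenty circles. That figure is an unvalidated visual choice, so I'll also map 0, 5,000, 15,000, 30,000 and 120,000 km². I want the smallest c that mostly dissolves the isolated specks while sparing small, well-documented centers. I'll note which centers depend on it.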